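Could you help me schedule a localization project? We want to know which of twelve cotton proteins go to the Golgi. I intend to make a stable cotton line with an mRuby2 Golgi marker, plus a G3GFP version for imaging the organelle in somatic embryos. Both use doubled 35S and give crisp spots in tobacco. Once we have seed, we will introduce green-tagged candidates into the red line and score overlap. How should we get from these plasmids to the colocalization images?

Change both tags before starting, because everything depends on markers that remain visible after regeneration. Tobacco cannot establish that. G3GFP is bright in cotton callus but pales in embryos, and mRuby2 becomes almost undetectable. Keep doubled 35S, which can give strong signal in four-month somatic embryos.

1. Rebuild the markers with Clover and mCherry. Although tdTomato is brighter than mCherry, its double size is a drawback in fusions.
2. Regenerate several independent lines of each. The rankings are qualitative and from one cultivar, so include proven, unfused reporters in the same vector.
3. Compare callus, stage-matched embryos and young organs using constant settings per color and empty-vector subtraction. A marker that loses ground against its reference across lines is suspect. If both weaken, examine the promoter or tissue.
4. Check dim lines by PCR and western blot, and confirm that seedlings inherit fluorescence with the transgene.
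5. Infiltrate sfGFP-tagged candidates into cotyledons of the validated mCherry line, and isolate protoplasts two to three days later.

Prepare plenty of cells. Perhaps a tenth or fewer will show both colors, though that should be far more than infiltrating two constructs together would give.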